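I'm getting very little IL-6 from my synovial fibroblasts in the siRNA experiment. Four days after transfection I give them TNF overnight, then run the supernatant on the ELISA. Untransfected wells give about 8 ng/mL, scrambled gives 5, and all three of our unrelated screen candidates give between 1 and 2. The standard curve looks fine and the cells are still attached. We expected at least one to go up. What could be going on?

My best bet is that the transfection is leaving you with fewer or less healthy cells. Scrambled already costs you nearly 40%, and three unrelated hits falling together suggests a shared problem. Attached cells can still be sparse, arrested or stressed, so I wouldn't call these hits yet.

- Cell loss or slowed growth is likeliest, and TNF can add to it. Collect the supernatant, then count Hoechst-stained nuclei in the same wells. If IL-6 per cell evens out, that is your answer. Try 5 to 10 nM siRNA with half the lipid, and change the medium after four to six hours.
- Off-target effects come next, and a single scrambled sequence may simply be unusually mild. Check that it matches the candidates in concentration and chemistry, then add a second non-targeting control and two or three individual siRNAs per gene.
- The cells may be generally less responsive because of an interferon response or reduced protein synthesis. Measure IFIT1 by qPCR before TNF and IL6 mRNA about four hours after. Raised IFIT1 calls for less siRNA or a chemically modified version. Normal IL6 mRNA with low protein per cell points to translation or secretion.
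- The decreases could be real, since many genes feed into TNF signaling. I'd believe one if independent siRNAs agree, the effect tracks knockdown, and cell numbers hold.

If you still have the plate, stain it now. Leftover supernatant is also worth testing for IL-8, because preserved IL-8 argues for an IL-6-selective effect.

Next time, include lipid alone, TNFR1 or RELA siRNA as a positive control, and unstimulated wells. Match donor and passage, avoid edge wells, and add TNF in equal volumes of fresh medium. Also titrate TNF from 0.1 to 10 ng/mL, since a saturating dose could hide the increase you expected. If gentler transfection still suppresses IL-6, stimulate at 48 to 72 hours, once knockdown is confirmed, or switch to self-delivering siRNA.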